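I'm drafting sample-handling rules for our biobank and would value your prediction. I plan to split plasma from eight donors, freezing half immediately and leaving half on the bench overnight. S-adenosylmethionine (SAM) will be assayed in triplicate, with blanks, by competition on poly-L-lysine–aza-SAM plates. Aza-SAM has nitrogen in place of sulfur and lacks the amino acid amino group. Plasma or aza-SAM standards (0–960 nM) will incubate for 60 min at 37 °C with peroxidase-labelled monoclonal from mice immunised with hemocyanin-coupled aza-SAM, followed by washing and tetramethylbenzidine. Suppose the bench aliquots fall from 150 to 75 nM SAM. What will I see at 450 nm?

In this format, SAM in the plasma competes with immobilised aza-SAM for the labelled antibody. Antibody occupied by free SAM is washed away, so less SAM leaves more peroxidase on the plate and produces more colour.

The first question is whether an antibody raised against aza-SAM recognises natural SAM. If it did not, both aliquots would read near the zero standard. However, the analogue retains the adenosine and the methyl-bearing centre, and its tertiary nitrogen can be protonated near neutral pH to mimic the charged sulfonium. The missing amino group lies at the far end of the chain, near the carboxyl available for carrier coupling, where it is less likely to dominate recognition. Binding would need to be weaker by roughly an order of magnitude or more to hide this change. A modest difference is more likely, which would bias concentrations read from aza-SAM standards while preserving the direction. A dilution series of authentic SAM in plasma would give the conversion.

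The second question is whether breakdown products replace the lost SAM as competitors. Methylthioadenosine and S-adenosylhomocysteine retain adenosine, but both lack the positively charged centre, and each also loses either the side chain or the methyl group. They would need to bind almost as well as SAM to conceal the loss. Even 10% cross-reactivity would only make 75 nM read as about 83 nM.

The bench aliquots should therefore give a higher absorbance at 450 nm than their frozen partners, appearing more yellow after the acid stop, with both below the zero-competitor wells. The absorbance will probably rise by much less than twofold, since the competition curve is sigmoidal against log concentration. Interpolation should show roughly half as much SAM in the bench samples, supporting a rule of prompt freezing.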